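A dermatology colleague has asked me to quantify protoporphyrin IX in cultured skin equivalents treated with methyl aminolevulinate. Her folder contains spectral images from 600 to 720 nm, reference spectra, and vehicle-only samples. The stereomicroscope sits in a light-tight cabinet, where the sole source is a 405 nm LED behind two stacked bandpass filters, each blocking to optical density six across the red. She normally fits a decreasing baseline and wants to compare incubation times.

A violet LED behind two deep-blocking filters sends essentially no red light to the sample. That matters because the rising baselines I worry about come from white lamps, whose output leaks past an excitation filter and bounces into the camera. Those instruments need a baseline free to tilt either way. Her cabinet has no such source, which leaves ordinary, declining autofluorescence under the peaks. Her usual fit is appropriate. After a quick look at the vehicle-only spectra to verify the decline, I'll extract amplitudes with their uncertainties and compare the incubation times.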